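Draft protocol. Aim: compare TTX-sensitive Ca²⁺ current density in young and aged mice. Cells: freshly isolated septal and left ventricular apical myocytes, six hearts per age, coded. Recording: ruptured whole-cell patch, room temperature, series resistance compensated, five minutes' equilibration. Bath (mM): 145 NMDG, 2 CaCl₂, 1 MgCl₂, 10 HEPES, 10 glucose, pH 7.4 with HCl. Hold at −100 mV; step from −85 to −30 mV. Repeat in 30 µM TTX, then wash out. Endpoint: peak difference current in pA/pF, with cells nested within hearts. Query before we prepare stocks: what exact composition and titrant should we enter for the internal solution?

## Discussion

What would I normally put in the pipette for a calcium current? I'd use a cesium salt, titrated with CsOH. That suppresses potassium currents, and it relies on cesium carrying negligible current through the channel being measured. Is that safe here?

This current most likely flows through cardiac sodium channels, with no sodium outside. Calcium passes through them poorly, so the signal is small. Cesium also passes poorly, which hardly matters beside a normal sodium current. But here there would be over 100 mM cesium inside, none outside, and only 2 mM calcium to carry inward charge. Any cesium flux would be outward at every test voltage.

Would subtraction remove it? No, because TTX would block both fluxes. The difference current would be calcium entry minus cesium exit. It could shrink or even reverse, and washout would still look convincing. An age difference would then be hard to assign to calcium. I'm unsure how large the error would be, but fairly sure it is worth designing out.

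Does anything else threaten the endpoint? The TTX dose is enough to block most cardiac sodium channels. L-type current is small over most of this range, and stable T-type current subtracts out. Potassium is absent from the bath and should largely dialyze out of the cell. So the internal cation is what I'd change, using NMDG to match the bath.

Enter, in mM, 140 NMDG free base, 20 TEA chloride, 10 EGTA free acid, 10 HEPES free acid and 4 MgATP, adjusted to pH 7.2 with HCl at room temperature. Expect to need roughly 110 mM HCl. Add most of it before the ATP, then finish the titration. Osmolality should land near 290 mOsm/kg, close to the bath. Keep alkali cations out entirely, which means no sodium nucleotide salts and no EGTA stock made with CsOH, KOH or NaOH. Correct any overshoot with NMDG base.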